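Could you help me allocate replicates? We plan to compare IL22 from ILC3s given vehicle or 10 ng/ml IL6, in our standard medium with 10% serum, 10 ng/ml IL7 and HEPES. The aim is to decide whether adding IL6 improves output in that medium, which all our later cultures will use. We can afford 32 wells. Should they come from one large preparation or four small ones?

The allocation depends on how many conditions you need, and a survival factor shared by all wells can call for more. Such a factor may amplify a stimulus without lifting the baseline, as IL7 can with IL6-induced IL22. Subtraction then exaggerates what IL6 does alone.

That error requires a claim about IL6 alone, however. Your decision concerns cultures that will always contain IL7, so any amplification belongs in the answer, and your two conditions are enough.

Use four independent preparations, each with four vehicle and four IL6 wells, and keep IL7 constant. Average the replicate wells, subtract vehicle within each preparation, and analyse those four differences. Report their mean and confidence interval as the effect of IL6 in the presence of 10 ng/ml IL7.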